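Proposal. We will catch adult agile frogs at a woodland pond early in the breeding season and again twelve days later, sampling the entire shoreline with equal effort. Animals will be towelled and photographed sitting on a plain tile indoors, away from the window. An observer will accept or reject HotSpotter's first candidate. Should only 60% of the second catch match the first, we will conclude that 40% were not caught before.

Review. Uneven sampling is the usual objection, but equal effort around the whole shore answers it. My concern is that a failure to recognise something is being counted as proof that it is new. Whenever an image records shape and posture along with surface pattern, the same object can fail to match itself: shadows add spurious marks, and folds remove real ones.

A towelled frog still has muscles and bumpy skin that cast shadows in shade, and a sitting frog tucks away its leg markings. Each true partner pushed into second place would join your 40%. Provided the accepted matches are right, that figure would be only an upper limit on the share of new animals, with the excess unknown.

Please photograph the frogs held underwater, which suppresses gloss and shadows and keeps the visible leg pattern constant. Indoors and within a season, true matches then almost always rank first. Rinse each animal, and have an assistant submerge it briefly, back upwards, in shallow, clean water in an unpatterned basin. Holding the ankles, with fingers clear of the shin markings, the assistant should draw the legs gently backwards, stopping short of full extension. Keep the water still, the flash off and the camera square to the back.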